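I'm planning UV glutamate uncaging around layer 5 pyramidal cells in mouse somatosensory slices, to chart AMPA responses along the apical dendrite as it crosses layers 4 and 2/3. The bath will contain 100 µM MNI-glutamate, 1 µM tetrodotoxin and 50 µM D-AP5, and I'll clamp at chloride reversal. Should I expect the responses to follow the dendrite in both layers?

Yes, broadly. Your flash will reach inhibitory cells as well, and stimulating a fast inhibitor together with its target can conceal a response. In connectivity maps, this probably explains why input reads unevenly low: parvalbumin interneurons spike first and keep presynaptic excitatory cells from firing.

For that to happen, the signal must depend on those cells' spikes. Tetrodotoxin removes action potentials from your slice, and your current comes from glutamate binding directly to the recorded neuron. There is no presynaptic firing to lose, so silencing interneurons would recover nothing.

Run the standard direct-response map. Keep the flash energy constant, measure the currents that begin within about 3 ms, and overlay them on the filled cell. Expect responses close to its branches, with distant ones smaller and slower at the soma because of dendritic filtering.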